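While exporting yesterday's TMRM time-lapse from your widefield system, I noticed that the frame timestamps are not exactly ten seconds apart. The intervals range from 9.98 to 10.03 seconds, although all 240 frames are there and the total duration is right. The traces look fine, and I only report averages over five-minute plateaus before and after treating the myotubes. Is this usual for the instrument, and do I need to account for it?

Yes, that is normal for a software-timed widefield acquisition, and you don't need to correct for it. Small variations arise as the computer coordinates the shutter, camera readout and saving of each frame.

Your largest deviation is 30 milliseconds, or 0.3% of one interval. With all 240 frames present and the total duration correct, there is no sign of dropped frames or accumulating drift. Each five-minute plateau averages about 30 frames of a nearly steady signal, so shifting a frame by a few hundredths of a second has no meaningful effect. The camera times the exposure separately, so the variation doesn't change image brightness either.

You can carry on with the analysis as planned:

- Use the nominal ten-second spacing for plots and take ordinary means over your plateau windows.
- Report the acquisition as one frame every ten seconds for 40 minutes.
- Keep the original file with your export, since it preserves the timestamps and acquisition settings.

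Timing variation of this size would only matter for subsecond events, such as calcium transients in electrically stimulated myotubes, where you would use streaming or hardware triggering. Your current settings are fine for the next TMRM run.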